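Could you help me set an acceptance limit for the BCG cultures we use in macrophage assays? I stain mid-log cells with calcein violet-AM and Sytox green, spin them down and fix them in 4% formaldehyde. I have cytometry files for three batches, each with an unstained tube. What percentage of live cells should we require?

Healthy tubercle bacilli take up calcein readily and keep their staining pattern through formaldehyde, so build in no large allowance for either step. Start by expecting 90–95% calcein-only and at most 5% Sytox-only.

Use unstained cells for the calcein cutoff, but draw the Sytox edge around the entire stained live cluster, whose background can otherwise count as damage. If a batch still reads 60–70%, check its age, since older cells turn double-positive.

These figures come from *M. tuberculosis* H37Rv, so verify them with fresh BCG and known live/heat-killed mixtures before choosing your limit.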